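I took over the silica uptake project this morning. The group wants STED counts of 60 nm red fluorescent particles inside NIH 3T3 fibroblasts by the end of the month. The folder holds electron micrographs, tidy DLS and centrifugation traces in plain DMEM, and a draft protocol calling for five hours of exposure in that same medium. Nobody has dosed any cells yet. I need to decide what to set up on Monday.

Traces like these come from particles floating in a cuvette or centrifuge, with no cell in sight. They cannot tell me what happens at a membrane, where silica without serum can pile into micrometre-sized lumps. Those would saturate our avalanche photodiodes and offer watershed no dips to follow. If I dimmed the laser, I would lose the single particles I am meant to count.

So I will change the draft to DMEM with 10% fetal bovine serum and dilute the stock just before dosing. At 60 nm, 9 × 10¹⁰ particles/mL works out to about 18 µg/mL. Each well of a 12-well plate gets 1 mL for five hours, followed by two washes and fixation.

Monday will be a pilot, since I have little evidence for fibroblasts. I want to see distinct dots on exposed cells, and I will cut the dose if I find lumps. I will also check lactate dehydrogenase release. Only then will I collect full stacks and count fully internal objects, noting that they represent uptake with serum.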